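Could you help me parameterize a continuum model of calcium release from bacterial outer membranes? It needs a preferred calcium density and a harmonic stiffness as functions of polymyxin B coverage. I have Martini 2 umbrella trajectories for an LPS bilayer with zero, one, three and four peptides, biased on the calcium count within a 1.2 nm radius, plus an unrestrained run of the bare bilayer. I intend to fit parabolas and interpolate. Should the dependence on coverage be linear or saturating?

Choose the function last, because the stiffness trend could have the wrong sign. Calcium depletion in Martini 2 can freeze the LPS headgroup region, water included, and higher coverage moves the onset toward milder depletion. Such windows may pass convergence tests, and your model would then treat their rigidity as tighter calcium binding.

1. Put all runs on the coordinate ξ = N/(πr²), where N is the smoothly switched calcium count in your membrane-spanning cylinder of radius r. Count phosphates as well, since they tend to leave with the ions.

2. Give most of your attention to time-averaged lateral density maps. Make one each for calcium, LPS core and headgroup water in every window, always over the same duration. Moving beads produce a haze and frozen beads produce distinct dots. Trust water most, as even unfrozen LPS moves slowly.

3. From those frames, calculate RMSF = √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate position x. Plot the mean against ξ at each coverage.

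4. Using your unrestrained bare bilayer as the baseline, locate where RMSF drops and dots appear. Compare early and late blocks to learn when this sets in.

5. Now build the profiles and label the frozen stretches. Fit F = k(ξ − ξ₀)² + c near each minimum. Your preferred density is ξ₀, and a lower k means easier displacement.

6. Interpolate only parameters drawn from a range that is mobile at all four coverages. If that range is missing, or k climbs as freezing spreads, these data cannot supply a stiffness for displacement alone.

7. Test the direction of the trend atomistically, with and without peptide, applying the same diagnostics.

That last test matters because the evidence for this behaviour is narrow, and keeping only mobile windows is an unvalidated precaution. Polymyxins also order real LPS, so the freezing is only a suspected artifact.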